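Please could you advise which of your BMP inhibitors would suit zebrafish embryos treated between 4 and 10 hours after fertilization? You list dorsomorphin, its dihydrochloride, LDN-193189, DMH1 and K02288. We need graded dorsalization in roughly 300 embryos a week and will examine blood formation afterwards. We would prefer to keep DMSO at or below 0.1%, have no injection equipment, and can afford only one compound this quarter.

I'd choose DMH1. It dorsalizes zebrafish embryos by simple immersion, so you need no injection equipment, and it largely spares the VEGF receptor and AMPK, both of which dorsomorphin inhibits. That matters for your blood readout, because disturbed vessels and circulation can be mistaken for a defect in blood formation.

Make a 10 mM stock in DMSO and store small aliquots at −20°C. For the first clutch, try 0.05, 0.1, 0.2, 0.5, 1, 2 and 5 μM, then keep three or four doses spanning mild to severe dorsalization. Prepare a 1,000-fold stock for each dose so that every well, including the vehicle control, contains 0.1% DMSO. Mix it promptly into warm E3 and check the higher doses for precipitate.

Treat about 25 embryos in 3 mL per well at 28.5°C, with chorions on. Keep the starting stage consistent, since timing affects severity. At 10 hours, rinse three times and move them to a fresh dish, then score classes C1 to C5 the next day, checking during early somite stages too because the most severe embryos may lyse. Even at 5 μM, 300 embryos use less than 0.1 mg a week, so 5 mg will comfortably cover the quarter.

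Of the others, dorsomorphin dihydrochloride is the best fit if you must avoid DMSO altogether, as it dissolves in water, but it has the same off-target effects as the less soluble free base. With this salt, plan to dechorionate before dosing unless a split clutch shows you can skip it, since dorsalization can be much weaker with chorions on. LDN-193189 would be my second choice, being well established and potent in cells, although embryos often need micromolar doses. K02288 is also selective and would be useful for confirming results later, but has less zebrafish literature to guide dosing.

For blood, use gata1 in situ hybridization at around 10 to 12 somites and o-dianisidine staining at 48 hours. Reserve the latter for mildly affected embryos, and inspect the whole embryo, since tail defects can trap red cells and make circulating blood look scarce.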